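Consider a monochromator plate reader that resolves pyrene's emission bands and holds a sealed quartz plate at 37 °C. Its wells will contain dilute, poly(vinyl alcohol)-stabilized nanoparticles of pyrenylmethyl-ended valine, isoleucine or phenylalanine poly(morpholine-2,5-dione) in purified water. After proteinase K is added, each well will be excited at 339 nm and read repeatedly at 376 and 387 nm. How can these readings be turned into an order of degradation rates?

Each intensity sums emission from every pyrene population in the well. Therefore R = I(387)/I(376) is the average of their individual ratios, weighted by their emission at 376 nm. Nothing makes R proportional to mass lost.

Predicting a fall assumes that intact particles read well above water. These start at about 0.6, already water-like, and hydrolysis adds roughly 0.06 to 0.08. Released fragments might have a different intrinsic ratio, though that is conjecture.

With proteinase K, R crests and then partly declines. One value can thus correspond to two times, which rules out ranking from a single reading. The crest, however, has one time, and these times order the polymers as dynamic light scattering (DLS) does. About a third of the count rate persists at the crest, so it does not mark completion.

Because direction cannot be deduced, measure it in triplicate, with and without 2 mM NaOH, before and after 24 hours at 37 °C, alongside DLS. The base response is known only for phenylalanine. If only treated samples rise and lose counts, record past every crest and rank the earliest fastest. Otherwise, use DLS.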